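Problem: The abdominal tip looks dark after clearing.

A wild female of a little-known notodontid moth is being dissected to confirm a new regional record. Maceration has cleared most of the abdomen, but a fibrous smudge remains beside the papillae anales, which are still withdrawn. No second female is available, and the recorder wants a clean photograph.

**Possible cause:** The smudge may be a pouch of male-derived setae. This possibility rests on scant evidence from Mimallonidae, so check your specimen.

**Action:** Do not brush, flush or extend yet, because even extension can nearly empty such a pouch. First photograph the withdrawn terminalia from both surfaces under liquid. Then ease the segments out, saving each side's contents separately, and repeat the photographs to see what moved. Compare any setae with the female's own and with a male's shed setae, if available. Take the clean photograph last.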